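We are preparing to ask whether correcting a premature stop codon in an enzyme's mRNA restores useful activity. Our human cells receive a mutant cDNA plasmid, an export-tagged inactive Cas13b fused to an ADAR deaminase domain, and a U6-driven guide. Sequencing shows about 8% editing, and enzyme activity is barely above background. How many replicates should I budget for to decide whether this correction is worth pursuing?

Improve guide supply before budgeting replicates. Your editor is cytoplasmic, but U6 leaves most guide in the nucleus, so you could abandon a workable correction.

Reclone for capped, exported guides: human U1 promoter (about 400 bp), an initial adenosine, 30-nucleotide spacer, direct repeat, native U1 downstream region (about ten nucleotides), then the 3′ box. Drop the entire snRNA body, including stem-loop 4 and the Sm site.

With the same editor, editing might roughly triple, though that expectation rests on reporters. Pilot both promoters with their own non-targeting controls, then size your experiment from the U1 activity data.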